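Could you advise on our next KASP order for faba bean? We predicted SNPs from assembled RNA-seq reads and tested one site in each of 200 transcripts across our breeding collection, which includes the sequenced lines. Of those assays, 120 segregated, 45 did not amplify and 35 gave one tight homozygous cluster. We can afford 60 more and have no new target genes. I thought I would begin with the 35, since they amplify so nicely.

Begin with the 45 that did not amplify. Their primers may have crossed a splice junction or covered another variant, and moving elsewhere in the transcript often solves that. The tight single clusters suggest that the predicted allele was absent. The same misleading reads may underlie the other candidates in those transcripts, so you risk more beautiful assays with nothing to distinguish.

Choose one new site in each failed transcript, clear of the old primer positions. Favour sites with at least three minor-allele reads, ideally from separate lines. This is an untested precaution that leans toward common alleles. Spend only the leftover assays on monomorphic transcripts, picking the genes you need most.

Your first yield was 120/200, or 60%. Provisionally expect about that from the failed group and about 40% from the monomorphic group. These expectations have limited support, and short exons or dense variation could make failures recur. Order a small batch first, and compare amplification and polymorphism rates separately by group, with binomial confidence intervals.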